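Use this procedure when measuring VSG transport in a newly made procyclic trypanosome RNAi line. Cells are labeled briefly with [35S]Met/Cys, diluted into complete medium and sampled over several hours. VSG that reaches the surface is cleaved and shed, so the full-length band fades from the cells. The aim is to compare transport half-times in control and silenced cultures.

A fading band reports transport faithfully only after new label has stopped entering it. In some of these lines, incorporation outlasts dilution by up to 30 minutes, hiding early loss and leaving the starting reference too low. Begin the chase with cycloheximide unless a pilot shows that dilution is enough.

1. Pilot induced and uninduced cultures with and without the drug, sampling at 0, 5, 10, 20 and 30 minutes. Evidence for the problem is limited and some lines lack it, so yours needs checking.
2. Immunoprecipitate cells and medium, and add the full-length and released signals. Transport roughly conserves this sum. A sustained rise means continued labeling, while a fall suggests degradation or poor recovery. If it is flat without drug, omit the drug.
3. Otherwise, find the lowest dose that stops incorporation. Try 10–100 µg/mL final, a customary range that needs confirming in your cells.
4. Put the drug into prewarmed complete medium beforehand, so that it acts from the start. This matters most, because discarding early points or normalizing to the peak cannot recover transport that has already happened.
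5. Pulse for about 15 minutes at 10⁸ cells/mL, add nine volumes of chase medium, mix, and chill the zero sample immediately. Treat both cultures identically so that handling cannot mimic silencing.
6. Chase for about four hours. Confirm that the full-length band declines without an early rise while the released fragment accumulates.
7. Fit the fraction remaining from three biological replicates to F(t) = exp(−kt), and report ln(2)/k with a confidence interval. This half-time spans ER exit, surface delivery and cleavage. Values longer than the chase are imprecise extrapolations.
8. Compare later decay rates with and without drug, since blocking translation could change trafficking. Be cautious about comparisons with drug-free half-times.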